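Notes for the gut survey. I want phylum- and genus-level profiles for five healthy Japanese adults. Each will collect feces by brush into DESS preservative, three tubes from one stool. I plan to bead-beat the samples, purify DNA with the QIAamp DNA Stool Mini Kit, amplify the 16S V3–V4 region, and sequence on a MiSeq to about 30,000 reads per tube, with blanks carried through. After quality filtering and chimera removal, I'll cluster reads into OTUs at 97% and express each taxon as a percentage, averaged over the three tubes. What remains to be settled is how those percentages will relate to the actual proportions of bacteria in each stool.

Let's put cells in the stool on one side of the board and reads on the other. For each taxon, reads reflect cell number multiplied by DNA recovery, 16S copies per genome and amplification efficiency. When we convert to percentages, only factors shared by every taxon cancel.

We take recovery first. Bacteroides breaks open easily, while Bifidobacterium and many Firmicutes have thick walls. Bead-beating narrows that gap considerably, but how far depends on the beads, intensity and duration, which we haven't calibrated. Suppose Bifidobacterium, often abundant in Japanese adults, makes up 20% of cells and is recovered half as well as everything else. We would read 11%, and every other percentage would rise. A residual twofold difference is quite plausible.

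Then we add copy number and PCR. Gut bacteria carry from roughly one to more than ten 16S copies, and primer matching varies too. Even perfect lysis could therefore leave severalfold distortions between genera. Pooling into phyla need not remove them, because relatives often share the same biases.

Would our controls expose this? All three tubes undergo the same chemistry, so averaging reduces sampling noise while preserving the bias. Blanks reveal contamination, and 30,000 reads give good counting precision for common taxa, but neither provides a known composition. Even between donors, the error in percentage points won't cancel, because it depends on what else is present.

So we should expect reproducible percentages that differ systematically from cell proportions, plausibly by twofold or more for some genera, with easily lysed, high-copy taxa overrepresented. We should report them as relative 16S read abundances under this protocol, useful for identifying major taxa and large donor differences. To get closer to actual proportions, we would carry a whole-cell mock community through DESS and extraction alongside its DNA equivalent, check whether longer beating changes stool profiles, and verify key taxa by FISH counts. The exact corrections need those measurements.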